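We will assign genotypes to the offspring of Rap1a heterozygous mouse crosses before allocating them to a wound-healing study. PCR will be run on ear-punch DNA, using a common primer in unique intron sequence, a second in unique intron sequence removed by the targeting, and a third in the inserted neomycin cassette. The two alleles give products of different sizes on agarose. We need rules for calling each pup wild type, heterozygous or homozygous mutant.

Genotypes will be read directly from band sizes. Rap1a bands can mislead in RT-PCR with exon primers, because two transcribed retrocopies retain those primer sites and give a product even in true knockouts. These copies derive from spliced mRNA, however, and contain neither the introns nor the cassette. All three of our primers lie in unique intron or cassette sequence, so ordinary scoring applies without digestion or sequencing.

1. We will extract DNA from each punch, cleaning the tool between animals and carrying an empty tube through the extraction.
2. Each PCR run will include known wild-type, heterozygous and homozygous mutant DNA, along with the extraction blank and a water control.
3. Products will be separated beside a size ladder until the two bands in the heterozygous control are clearly resolved.
4. A run will be accepted when both blanks are empty and all three reference samples give their expected patterns. The heterozygous reference must show both products clearly, since they compete in the same tube. Runs that fail these conditions will be repeated.
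5. A pup with only the intron-to-intron product will be called wild type. One with only the intron-to-cassette product will be called homozygous mutant, and one with both will be called heterozygous.
6. A sample with no product will count as a failed reaction, because every genotype should yield at least one band. Empty, faint or ambiguous lanes will be repeated from a fresh extraction.
7. Calls will be recorded with the animal number and gel image, and a second reader will check them against the lane order.

Pups called wild type or homozygous mutant on an accepted run will enter the wound-healing study as littermate groups, and heterozygotes will be retained for breeding.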